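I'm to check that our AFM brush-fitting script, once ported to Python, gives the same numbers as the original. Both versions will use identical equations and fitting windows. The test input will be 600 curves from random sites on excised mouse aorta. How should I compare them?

Both scripts impose a structure, and a wrong imposition leaks into the fitted values. It's like fixing the noise too low when smoothing a free energy curve, which makes the fit wiggle to compensate. Here, bare patches will yield fictitious short brushes and high moduli. To describe the vessel, I'd need to classify sites and separate coverage from covered-site length.

However, that only misleads when the outputs are read as biology. I'm asking whether two programs agree, and a faithful port must reproduce even a fictitious length.

So I'll run all 600 curves through both, unclassified. I'll compare length, grafting density and modulus curve by curve, and accept the port if they agree within a numerical tolerance set beforehand.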